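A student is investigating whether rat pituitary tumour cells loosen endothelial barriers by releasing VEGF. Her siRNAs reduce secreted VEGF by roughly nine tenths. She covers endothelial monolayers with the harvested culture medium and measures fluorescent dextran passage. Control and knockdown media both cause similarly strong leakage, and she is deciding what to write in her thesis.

**Has she excluded VEGF?**

She has not. Remaining VEGF and redundant factors may saturate the response to undiluted medium.

**What should she do next?**

She should titrate control medium from neat through 1:5, 1:20, 1:50 and 1:100, or further, until leakage sits just below maximum but well above baseline. She should then compare both media at that fixed dilution, using serum-free diluent and independent replicates.

**What would reduced leakage then mean?**

It would support a contribution from VEGF at that dose, without proving necessity at full strength. Both results belong in her thesis.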